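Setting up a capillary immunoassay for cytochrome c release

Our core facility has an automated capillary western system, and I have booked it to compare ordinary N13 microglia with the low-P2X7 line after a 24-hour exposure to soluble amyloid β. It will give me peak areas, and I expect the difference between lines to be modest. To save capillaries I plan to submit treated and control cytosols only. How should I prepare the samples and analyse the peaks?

Spend the extra capillaries on mitochondrial fractions. In these two lines at 24 hours, the wild type loses roughly a third more mitochondrial cytochrome c, yet its cytosol contains a little less. That mismatch is in the samples themselves, so even very precise cytosolic peaks can hide the difference or reverse it.

Here is how I would run it.

1. Seed 10 cm dishes with 10^6 cells each. Give each line its own untreated controls and replicate every condition.

2. Treat for 24 hours, then separate mitochondria from cytosol, handling all dishes alike. Keep both fractions.

3. Run a dilution series to find the linear range, then measure cytochrome c and VDAC in the samples. Make sure that treatment does not alter VDAC per cell. If it does, find a mitochondrial marker that stays constant.

4. For each mitochondrial sample, divide the cytochrome c peak area by the marker peak area. A sensible first analysis is percentage loss, 100 × (1 − treated/untreated), worked out within each line.

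5. Compare those percentages across replicates. Describe them as mitochondrial loss, since breakdown or reduced production of the protein could contribute along with release.

6. Optionally, examine the medium from parallel wells of 5 × 10^5 cells. Spin it at 800 × g for 10 minutes, transfer the supernatant, and spin that at 10,000 × g at 4°C, with 30 minutes as a starting point. Lyse the pellet, add 1 µg of carbonic anhydrase as a loading standard, and run a conventional blot.

Expect considerably more cytochrome c in the wild-type medium pellet, but read that blot as semiquantitative. The protein most likely leaves in shed microvesicles. However, injured cells can leak and release mitochondrial debris that sediments in the same spin, so a strong band will not prove export.

If capillaries are short, give the mitochondrial samples priority and base the comparison on their loss.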